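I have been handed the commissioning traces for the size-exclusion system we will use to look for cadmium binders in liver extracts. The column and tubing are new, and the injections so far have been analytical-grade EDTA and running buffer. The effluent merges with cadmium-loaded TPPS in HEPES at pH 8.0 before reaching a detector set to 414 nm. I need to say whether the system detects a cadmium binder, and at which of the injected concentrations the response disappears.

These traces arise when something leaving the column strips cadmium from TPPS, moving the dye's absorbance from 432 to 414 nm. Can I trust that released dye will show up there? It may not when protein elutes, since protein can bind the free porphyrin and red-shift it enough to hide the peak. That is the reason for putting 0.1% SDS in the reagent for extracts.

But this column has seen only EDTA and buffer. There is no protein in the samples and none to carry over, so I can use the traces as they stand.

I will subtract the buffer injection, integrate the 414 nm peak at EDTA's elution time, and report the lowest injected concentration that stands clearly above baseline noise. A flat trace at the bottom of the series just means that too little dye was released to see. Any surplus cadmium in the reagent will occupy some EDTA first. My report will state that this threshold applies to EDTA at the present flow ratio.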